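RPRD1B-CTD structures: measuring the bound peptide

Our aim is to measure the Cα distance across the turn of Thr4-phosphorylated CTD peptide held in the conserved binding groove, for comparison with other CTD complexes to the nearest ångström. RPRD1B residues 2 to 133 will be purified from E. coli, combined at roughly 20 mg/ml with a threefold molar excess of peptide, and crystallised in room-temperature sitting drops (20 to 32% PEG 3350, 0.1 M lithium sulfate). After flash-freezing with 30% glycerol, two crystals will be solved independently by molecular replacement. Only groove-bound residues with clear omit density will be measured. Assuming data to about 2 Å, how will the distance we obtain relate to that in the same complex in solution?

The straightforward expectation is that the crystal distance will match the average distance in the bound complex in solution to about an ångström. At 2 Å resolution, well-ordered Cα atoms have positional errors of roughly 0.1 to 0.3 Å, so the distance between two should be good to roughly 0.2 to 0.4 Å. The protein is at about 1.3 mM and the peptide at about 4 mM, which should give high occupancy for an interaction in the micromolar range.

What could undo this is the crystal imposing a different shape on the peptide. Free CTD is flexible, and lattice neighbours can readily move peptide ends that protrude from a binding site. To change our answer, however, packing would have to distort the turn within the groove by around an ångström, against the hydrogen bonds and the tyrosine and proline contacts that hold it there. That is unlikely for a segment anchored along its length in a complex formed before crystallisation. Restricting the measurement to groove-bound residues with clear omit density excludes the ends most open to such effects. The two crystals will check reproducibility, although they will share any packing effects if they have the same crystal form.

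The solution conditions and freezing are also unlikely to matter at this precision. Cooling typically shrinks protein dimensions by roughly 1% or less, which is at most about 0.1 Å across a turn of 5 to 10 Å. PEG and glycerol are not expected to reshape an anchored backbone.

The straightforward expectation holds. The measured distance should represent the groove-bound turn in solution to the nearest ångström, with the two crystals likely agreeing within a few tenths. We will report both values and use their rounded mean for comparison with the equivalent Cα pair in other CTD complexes.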